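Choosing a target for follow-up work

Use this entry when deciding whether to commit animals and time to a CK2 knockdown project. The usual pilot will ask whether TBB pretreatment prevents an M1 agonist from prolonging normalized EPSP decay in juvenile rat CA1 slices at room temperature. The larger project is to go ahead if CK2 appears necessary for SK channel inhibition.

1. **Do not approve the project on a lost EPSP response alone.** The agonist can seem inert in TBB while still reducing somatic SK current by about half. CK2 inhibitors themselves add roughly 20–40% to decay, and TBB slows it even after SK block. Scaling to a pretreated baseline erases that warning.

2. **Inspect unscaled decay before agonist.** Experience varies from lab to lab, so compare inhibitor and matched vehicle in our slices. Keep membrane potential and EPSP size similar, since both affect decay. Slowing or an imprecise estimate makes a lost response inconclusive. The comparison does not identify the cause of that loss.

3. **Prepare three groups for current recordings.** Allow one hour or more in vehicle, 10 μM TBB or 10 μM TMCB, so that the decision does not rest on one compound.

4. **Reduce competing currents.** Add 1 μM TTX and 10 μM XE-991. Perforate with 80 μg/ml gramicidin to preserve intracellular signaling.

5. **Record three sets of tails.** Depolarize from −50 to +10 mV for 100 ms and return to −50 mV. Do this at baseline, under agonist and under 100 nM apamin, which defines the non-SK component.

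6. **Calculate the SK fraction left.** Subtract the non-SK component, divide agonist by baseline, and compare groups with confidence intervals. Inhibiting an essential kinase should shift the result toward 1.

7. **Assess synaptic aims separately.** Somatic tails have not been validated against spine measurements. If step 2 excludes a meaningful shift, use normalized EPSPs and reproduce any block with an unrelated inhibitor. Otherwise, pilot another form of CK2 suppression and repeat step 2. If it also slows decay, a lost response still gives no grounds for approval.

8. **Match the commitment to the evidence.** Approve a somatic project when CK2 inhibition protects the current, and a synaptic project when a confirmed block occurs on an unshifted baseline.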